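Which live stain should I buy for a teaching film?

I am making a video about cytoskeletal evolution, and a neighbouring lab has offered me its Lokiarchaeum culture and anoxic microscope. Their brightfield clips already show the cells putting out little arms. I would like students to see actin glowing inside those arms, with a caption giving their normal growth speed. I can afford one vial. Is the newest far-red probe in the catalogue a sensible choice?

Spend the money on the original SPY650-FastAct, without an X in its name. Catalogue advantages describe eukaryotic cells and do not carry over reliably. In Lokiarchaeum, the original lights up bodies and moving arms, while its relatives FastAct_X and SiR-actin show almost nothing. Mix it into the culture at 1:1,000 and give it at least three oxygen-free hours.

Get your caption's number from phase contrast footage of the same culture without dye, dividing length gained by time. Glowing arms grow about half as fast, a rough estimate that your two clips will let you check.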